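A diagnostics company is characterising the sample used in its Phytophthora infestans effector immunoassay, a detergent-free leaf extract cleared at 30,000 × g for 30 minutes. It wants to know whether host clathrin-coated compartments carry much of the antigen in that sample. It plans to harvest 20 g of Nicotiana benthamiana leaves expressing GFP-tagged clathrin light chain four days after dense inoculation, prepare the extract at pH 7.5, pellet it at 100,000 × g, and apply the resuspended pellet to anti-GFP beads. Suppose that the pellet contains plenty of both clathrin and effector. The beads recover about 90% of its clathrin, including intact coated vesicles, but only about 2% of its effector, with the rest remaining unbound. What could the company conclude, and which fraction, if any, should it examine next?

The straightforward reading is that clathrin-coated compartments carry little of the antigen, but there are a few ways it could fail.

Poor capture, or a tag that excludes the light chain from coats, would leave carriers unbound. Recovery of 90% of the clathrin, including intact vesicles, argues strongly against both. Correcting proportionally for missed clathrin gives only 2%/0.9, or about 2.2%, of the pellet's effector. Destruction of antigen on the beads is no explanation either, because the rest is accounted for in the unbound material.

The clearing spin could remove larger coated membranes, and extraction at pH 7.5 could allow some coats to fall off. Both would matter for a claim about trafficking in the leaf. Your question, however, concerns the cleared extract, and anything discarded or uncoated while making it is not a coated compartment in that sample.

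Further uncoating during resuspension and capture is possible, and free clathrin would count towards the recovery. However, the intact vesicles show that coats can survive this handling, and overturning so small a share would require nearly all effector-bearing vesicles to lose virtually all their tagged clathrin while others stayed coated. That seems unlikely.

Finally, an adequate 100,000 × g spin sediments coated vesicles, so antigen remaining in the supernatant would only reduce their share of the whole sample.

You could therefore conclude, with good confidence, that host clathrin-coated compartments carry only a minor part of the antigen in the assay sample, about 2% of the pelletable effector as measured and no more of the total. This does not show whether the effector enters plant cells through clathrin-mediated uptake. No further fraction needs examining to answer the company's question.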